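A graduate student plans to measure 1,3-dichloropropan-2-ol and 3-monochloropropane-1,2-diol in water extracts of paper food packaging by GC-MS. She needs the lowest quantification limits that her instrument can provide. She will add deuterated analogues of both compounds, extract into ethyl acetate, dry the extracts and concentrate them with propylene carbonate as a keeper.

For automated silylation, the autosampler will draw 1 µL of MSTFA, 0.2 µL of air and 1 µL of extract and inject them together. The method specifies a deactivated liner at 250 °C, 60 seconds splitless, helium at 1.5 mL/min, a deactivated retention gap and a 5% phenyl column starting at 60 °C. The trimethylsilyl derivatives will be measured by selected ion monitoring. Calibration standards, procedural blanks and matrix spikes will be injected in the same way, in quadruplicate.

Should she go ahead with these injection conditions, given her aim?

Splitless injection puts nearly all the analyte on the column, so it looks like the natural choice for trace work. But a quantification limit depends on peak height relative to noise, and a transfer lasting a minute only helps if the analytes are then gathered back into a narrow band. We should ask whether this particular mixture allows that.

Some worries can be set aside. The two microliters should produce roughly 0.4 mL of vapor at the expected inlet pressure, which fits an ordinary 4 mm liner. The cool oven and retention gap should also take care of focusing. The harder question is how much derivative forms in the first place, because the liner is her reaction vessel. MSTFA boils near 130 °C, so at 250 °C it will flash into dilute vapor and be carried off by the helium, possibly before silylation has gone far. Deuterated analogues would correct the calculated concentration, but they cannot restore the missing signal that sets her quantification limit. A cooler liner should keep liquid reagent with the analytes for longer, although too cold a liner will slow both reaction and transfer.

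She should not adopt 250 °C as written. She should start near 100 °C, below the reagent's boiling point, and inject one standard in quadruplicate at temperatures from about 70 to 250 °C. Results with inlet silylation vary between laboratories, so her own scan must decide. She should choose the setting with the best absolute peak area and precision for the weaker analyte, since ratios to the deuterated standards would hide the effect.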